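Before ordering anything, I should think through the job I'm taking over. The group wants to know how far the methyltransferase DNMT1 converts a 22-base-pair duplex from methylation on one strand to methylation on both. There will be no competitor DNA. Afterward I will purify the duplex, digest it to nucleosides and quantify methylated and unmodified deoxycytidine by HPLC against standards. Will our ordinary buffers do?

Salt matters when a binding protein reports the methylation. In fluorescence polarization on short DNA without competitor, a GST fusion with three MBD1 methyl-binding domains barely discriminates at 150 mM NaCl but does well at 300–400 mM. Labs differ on this, so for that assay I would titrate both probes at 150, 300 and 400 mM and keep the best.

My measurement, though, comes from nucleosides separating on a column. No protein has to recognize the product, so extra salt has nothing to improve. I'll use our ordinary buffers and run the HPLC as planned.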